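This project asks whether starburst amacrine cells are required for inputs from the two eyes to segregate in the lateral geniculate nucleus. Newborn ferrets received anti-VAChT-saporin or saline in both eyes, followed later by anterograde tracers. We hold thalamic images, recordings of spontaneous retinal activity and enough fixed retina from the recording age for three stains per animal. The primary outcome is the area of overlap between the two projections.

The lesion will be defined before overlap is interpreted. Counting only starburst cells and their neighbors would be insufficient, because a conjugate that stains selectively can remove as large a share of horizontal cells, leaving most ganglion cells and normal-looking photoreceptors. Evidence for this is limited, so we will check our own tissue.

Vertical sections at matched eccentricity will be stained for ChAT, calretinin and Brn3a, with DAPI for thickness. Calretinin-positive horizontal cells, at the outer edge of the inner nuclear layer, will be tallied separately from labeled ganglion cells. For each class, we will report 1 − (treated density / control density), using cells per millimeter and animals as replicates, alongside the starburst value. A nonsignificant difference will not count as sparing. Any horizontal cell deficit will be checked with calbindin on reserved sections, since reduced expression can resemble death.

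If another class is substantially depleted, or horizontal cells cannot be counted, our conclusion will concern how disrupted retinal circuitry affects segregation. A claim that starburst cells are required will then await an independent, more selective manipulation.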